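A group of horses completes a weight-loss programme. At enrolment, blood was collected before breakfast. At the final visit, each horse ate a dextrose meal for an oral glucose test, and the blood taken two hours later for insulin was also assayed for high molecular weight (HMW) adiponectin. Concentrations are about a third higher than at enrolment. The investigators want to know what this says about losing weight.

**1. Does the increase demonstrate a benefit?**

No. The dextrose meal alone can lift HMW adiponectin by roughly 20–50% within two hours, so these visits are not comparable.

**2. Would steady total adiponectin rule out a meal effect?**

It would not, because the HMW fraction can climb while the total appears unchanged.

**3. What should the investigators do?**

They should assay final-visit plasma drawn before the dextrose, or resample under enrolment conditions, after at least three hours without hay or concentrates. Failing that, they must report that weight-loss and sampling effects are inseparable.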